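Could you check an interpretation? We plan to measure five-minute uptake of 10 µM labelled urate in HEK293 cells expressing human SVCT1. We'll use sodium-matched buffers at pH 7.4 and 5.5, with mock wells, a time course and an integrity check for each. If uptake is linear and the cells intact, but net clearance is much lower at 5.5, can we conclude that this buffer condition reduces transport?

Background uptake is the obvious worry, but your mock wells cover it at each pH.

You are attributing a loss to a departure from neutrality. Such claims can mislead when the loss is calculated from substrate charge or extrapolated from the opposite end of the pH scale. For SVCT1 at pH 10, a paper estimate gives about 40% of normal urate uptake, although five-minute uptake is roughly unchanged, for unknown reasons.

That mistake needs an assumed response standing in for a measured one. You will measure yours at the very pH you describe, and acid is known to reduce SVCT1 activity. Subtract each mock clearance, give the ratio with its confidence interval, and conclude that transport is lower at pH 5.5.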